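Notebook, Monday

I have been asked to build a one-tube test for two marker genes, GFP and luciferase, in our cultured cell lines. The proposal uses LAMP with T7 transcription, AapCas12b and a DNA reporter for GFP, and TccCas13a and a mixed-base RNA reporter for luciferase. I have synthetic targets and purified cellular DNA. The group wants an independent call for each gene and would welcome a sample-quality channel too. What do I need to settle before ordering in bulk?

First I must give the full mixture plenty of GFP target, with no luciferase target, and see whether the RNA channel climbs above the blank. Activated AapCas12b can cleave mixed-base RNA, so GFP could masquerade as luciferase. A blank alone would miss that because it never activates the enzyme. Other groups' experiences disagree, so I need my own answer. A flat trace lets me keep the proposal.

If it climbs, even with Cas13a omitted, I will assign luciferase to HheCas13a and poly(U), which AapCas12b spares. I cannot assume HheCas13a will perform in one pot, so I will screen primers and guides before buying more.

TccCas13a could then report only a housekeeping control. GFP would itself have to count as evidence of a valid sample, and complete darkness would mean an invalid test.

I will start with one hour at 56 °C, 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Then I will test every target combination, lowering poly(U) if TccCas13a leaks into that channel.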